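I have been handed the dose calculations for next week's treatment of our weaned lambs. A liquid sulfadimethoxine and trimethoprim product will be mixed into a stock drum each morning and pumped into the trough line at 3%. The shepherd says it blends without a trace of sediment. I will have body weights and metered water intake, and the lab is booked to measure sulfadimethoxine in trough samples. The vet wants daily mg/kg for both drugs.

Ordinarily I would scale trimethoprim from sulfadimethoxine using the label, but that assumes both reach the trough equally well. Trimethoprim can arrive at roughly a twentieth of target while its partner is near target, even from fresh, uniform stock containing organic diluent. Evidence for that figure is narrow, so I cannot use it as a correction. I will request both assays on trough samples taken throughout each day, then sum concentration (mg/L) × intake (L/kg) across intervals for each drug. Without its own assay, I must report trimethoprim as "not determined".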